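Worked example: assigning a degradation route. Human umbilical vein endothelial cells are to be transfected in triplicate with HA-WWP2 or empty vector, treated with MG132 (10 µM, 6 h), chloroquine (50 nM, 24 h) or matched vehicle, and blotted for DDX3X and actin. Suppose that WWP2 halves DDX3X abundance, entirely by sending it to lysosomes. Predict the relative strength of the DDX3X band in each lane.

I'll set the empty-vector, vehicle band to 1 after normalising to actin, which puts WWP2 with vehicle at 0.5. Since the extra loss is entirely lysosomal, I'd expect a rescue only from a treatment that actually stops lysosomal degradation.

That makes me look at the chloroquine dose. Chloroquine is a weak base that must accumulate in lysosomes in sufficient bulk to overcome their buffering and proton pumping. In cultured cells this usually takes roughly 10–100 µM, so 50 nM is some 200 to 2,000 times too low. Could ion trapping over 24 hours make up the difference? The drug will concentrate in lysosomes, but the usual doses already rely on that effect, and the pumps keep restoring acidity. I'd expect degradation to continue essentially unchanged.

I also wonder whether MG132 could give a misleading rescue, since it can inhibit cathepsins and deplete the free ubiquitin needed for sorting. To erase a twofold difference, though, it would have to block this route substantially while the cells resynthesised half their normal DDX3X pool within six hours. A small rise is possible, but full rescue is unlikely. Blocking any basal proteasomal turnover would tend to lift both MG132 lanes.

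My rough prediction for empty vector versus WWP2 is therefore 1 versus 0.5 with either vehicle, 1 versus 0.5 with MG132 (perhaps both slightly higher), and 1 versus 0.5 with 50 nM chloroquine, with actin even throughout. Neither drug rescues, so the blot would fail to reveal the lysosomal route. I'd check whether 50 µM was intended and use about 25–50 µM, confirming LC3-II or p62 accumulation and acceptable viability. At that dose, the WWP2 band should rise towards its chloroquine-treated empty-vector control.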